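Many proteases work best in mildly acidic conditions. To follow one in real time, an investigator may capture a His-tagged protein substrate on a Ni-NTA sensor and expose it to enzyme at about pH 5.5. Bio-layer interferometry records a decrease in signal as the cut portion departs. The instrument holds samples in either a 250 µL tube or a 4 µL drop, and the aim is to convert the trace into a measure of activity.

The final wash and the digestion should both take place in drops. Tubes are tempting because they limit evaporation, but acid weakens tag binding, and intact substrate leaches into a tube at a few percent per minute, inflating the apparent rate. In a drop, net loss essentially stops. Released protein probably rebinds in the small volume, although this has not been tested directly. Cleaved fragments lack the tag and still leave.

Using one buffer and shaking at 2200 rpm, record a 30-second tube baseline. Load to saturation in a drop, trying 14 µM substrate for 60 seconds. Wash for 60 seconds in a tube, where some decline is normal, and then for 30 seconds in a fresh drop, where the trace should level. Replace that drop with 4 µL of protease. Fit the linear region at about 2 to 10 seconds and calculate −Δsignal/Δtime, less the rate of a drop blank.

Because the supporting evidence is limited, confirm that buffer alone stays flat for the full measurement time. Keep drops under about five minutes.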